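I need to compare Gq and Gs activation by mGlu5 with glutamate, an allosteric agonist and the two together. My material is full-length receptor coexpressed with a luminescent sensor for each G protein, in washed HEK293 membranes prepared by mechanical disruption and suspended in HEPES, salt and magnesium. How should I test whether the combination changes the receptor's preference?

Any cell-free comparison raises the question of what was left behind, because an interaction can fade when the surroundings that support it are removed. With mGlu5 purified in detergent, Gs activation can disappear under a ligand pair that activates it in lipid, which imitates selectivity.

That requires the receptor to have left its bilayer. Yours never does, since mechanical disruption leaves it in the cell's own membrane and your buffer contains no detergent.

Use the membranes as they are. Establish saturating doses, then read each sensor with vehicle, each ligand and both, across independent preparations. Compare responses with vehicle, and compare the combination directly with the single ligands. A reproducible loss of one response, with the other retained, would support ligand-directed selectivity in these membranes.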